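To learn how much arginine circulates in a mouse, you draw blood and analyse the plasma. But leave the whole blood on ice for two hours and most of the arginine can disappear, while ornithine climbs. An enzyme in the tube is probably still turning one into the other.

Or take SpyTag and SpyCatcher, two protein pieces that join permanently. You boil them in detergent to stop the joining, and store the sample for a gel. Leftover pieces can apparently keep coupling, possibly because one refolds, so your efficiency reads high.

Both experimenters think that they have stopped the clock. Yet the reactants are still together, so they measure too little starting material and too much product.

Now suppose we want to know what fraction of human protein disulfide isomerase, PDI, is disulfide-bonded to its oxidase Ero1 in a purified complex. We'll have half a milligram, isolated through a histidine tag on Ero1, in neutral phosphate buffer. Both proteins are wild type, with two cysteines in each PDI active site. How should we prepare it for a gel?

Ask which reactants remain together. One active-site cysteine makes the link, and its neighbour, the resolving cysteine, can break it. The linked pair is our arginine, and the free chains are our ornithine. You'd reach for N-ethylmaleimide, NEM, to cap free thiols, but that neighbour apparently stays buried, then attacks as the protein unfolds. You may see only a sixth of the linkage. And because the loss seems to come with denaturation itself, hurrying to the gel won't rescue you. Nor will extra NEM or longer blocking.

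So first get the partners' molar ratio from a reducing gel after size exclusion. Next, purify the complex with PDI's resolving Cys400 changed to alanine. Give both versions 20 mM NEM for ten minutes at room temperature, heat in nonreducing SDS, and confirm that the linked bands migrate alike. Since the mutant may stabilise a fleeting bond, report all three numbers, and call the wild-type one a minimum.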